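Things that biologists disable often go on working a little. One standard bacterial mutant is meant to stop a stress signal from docking at a site on RNA polymerase, but leaves much of the docking pocket intact. Its mild defects understate the site's importance, possibly because the signal still binds. Any unverified "off" can mislead in this way.

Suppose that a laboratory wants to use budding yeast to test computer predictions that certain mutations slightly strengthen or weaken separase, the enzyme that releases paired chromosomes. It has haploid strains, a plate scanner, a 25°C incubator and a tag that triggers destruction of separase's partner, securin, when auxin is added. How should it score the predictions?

The tag, like the altered pocket, may leave the job unfinished. Indeed, a tenth to a fifth of securin can survive, with a consequence no analogy would reveal. Securin both readies separase and holds it in check, and the survivors probably suffice only for readying it. Cells presumed short of separase activity can be suffering from a surplus, so correct predictions would be marked wrong.

Deleting securin gives no direction, because either kind of mutant can then worsen growth. The laboratory should keep the tag and first compare a low-copy plasmid carrying normal separase with an empty one, with and without 500 µM auxin. If extra enzyme worsens growth on auxin, it should score healthier mutants as less active and sicker ones as more active.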